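A marker blot is meant to confirm that a preparation contains cell-derived vesicles. For mouse B cells given only interleukin-4, CD9 does this reliably, whereas CD63 and CD81 can leave genuine preparations looking empty. The reason is unknown.

PCR tests for papillomavirus integration look for a viral region lost through breakage. A short target misses breaks elsewhere, so several regions must be covered. Both assays can mistake an unrecognised form for absence.

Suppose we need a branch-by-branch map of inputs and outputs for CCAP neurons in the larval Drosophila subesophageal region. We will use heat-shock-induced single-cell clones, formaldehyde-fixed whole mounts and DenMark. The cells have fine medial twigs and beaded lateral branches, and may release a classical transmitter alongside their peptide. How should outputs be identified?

Here too the target has several forms, so a selective label could erase one from the map. The correspondence is logical, with no common mechanism implied.

| Narrow test | What escapes | False verdict |
|---|---|---|
| CD81 blot | Vesicles detectable by CD9 | No vesicles |
| Short PCR target | Breaks elsewhere | No integration |
| syt::GFP | Clear-vesicle synapses | Input only |

In CCAP neurons, syt::GFP probably reflects chiefly the dense-core peptide pool. Bright lateral beads therefore cannot vouch for dark medial twigs.

Compare syt::GFP, nsyb::GFP and peptide immunostaining in each region. Read DenMark with nsyb::GFP but no peptide as likely mixed input and output. Verify by serial-section immunogold electron microscopy, sampling between varicosities too, and require clustered clear vesicles or a dense bar opposite a postsynaptic thickening.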